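A marker is called specific after a finite survey, and it may label things that the survey never included. Mouse geneticists use Trpv1-Cre to target pain and temperature neurons, yet it also marks some neurons that sense back posture. These are scarce or absent in the customary leg and lumbar checks, so reassuring controls can leave the extra population unnoticed. We ask plate reader users to keep this in mind with bookings like the following.

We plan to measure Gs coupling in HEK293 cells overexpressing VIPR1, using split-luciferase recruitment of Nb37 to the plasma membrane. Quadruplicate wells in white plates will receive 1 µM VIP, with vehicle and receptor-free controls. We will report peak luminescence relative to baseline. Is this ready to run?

Here one reporter names the pathway, and no control tests that naming. Whatever else drives the reporter will therefore be counted as the intended signal. Your controls resemble the leg examination, because they look where the extra contributor is absent. VIPR1 also activates Gq/11, but only when receptor and agonist are both present. The controls will look clean while the peak exaggerates Gs coupling.

Nb37 responds to that Gq/11 activation, so please add one condition before running. Incubate half the cells with 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes at 37°C, and half with 0.1% DMSO. Leave both treatments in for the baseline and the 30-minute read, with vehicle wells for each. Compare the whole traces, then report the inhibitor-resistant response as Gs.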